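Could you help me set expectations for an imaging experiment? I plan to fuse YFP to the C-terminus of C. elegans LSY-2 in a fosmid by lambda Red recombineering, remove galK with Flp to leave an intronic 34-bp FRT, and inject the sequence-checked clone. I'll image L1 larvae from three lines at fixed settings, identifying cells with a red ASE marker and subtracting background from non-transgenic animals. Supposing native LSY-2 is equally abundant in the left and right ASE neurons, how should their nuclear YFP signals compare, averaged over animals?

A fosmid carries the gene with extensive native regulatory sequence, and a translational fusion reports the protein made under that control. The intronic FRT is spliced out of the message. Could the scar or YFP still distort your comparison? Either might alter overall expression or stability, but both neurons carry the same construct, so the effect would have to be side-specific, and nothing here suggests that. Array mosaicism and differences in imaging depth will scatter individual measurements, but should largely average out across animals.

The background-subtracted nuclear signals should therefore be about equal in ASEL and ASER, giving a left-to-right ratio near one in all three lines, even if their overall brightness differs.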